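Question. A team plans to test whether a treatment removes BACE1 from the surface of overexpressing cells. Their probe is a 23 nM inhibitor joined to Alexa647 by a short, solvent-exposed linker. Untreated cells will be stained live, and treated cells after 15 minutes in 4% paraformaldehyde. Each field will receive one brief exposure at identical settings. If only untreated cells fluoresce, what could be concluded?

Model answer. Photobleaching is an unlikely explanation, because every field is exposed once and equally. The weak point is that a small ligand is assumed to keep its properties after doubling in size. Labels can weaken their carriers, and the deficit may show only under certain conditions. Worms with fluorescently tagged LIN-28 protein look normal, for instance, yet its reduced activity hides the defects that overproduction should cause.

Here the dye is effectively part of the inhibitor. Alexa647 worsens its IC50 to roughly 300 nM, possibly through altered surface contacts, and this conjugate stains live overexpressing cells but not fixed ones. The treated cells would be dark even if the treatment did nothing, so removal cannot be inferred.

The team should pick the dye for binding, whatever the appeal of a low far-red background. The rhodamine Alexa488 gives over 100 times the potency and works after fixation. They should prepare both groups identically, stain with 100 to 300 nM for 15 minutes at room temperature, and confirm that pretreatment with 2 µM unlabelled inhibitor blocks the signal.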